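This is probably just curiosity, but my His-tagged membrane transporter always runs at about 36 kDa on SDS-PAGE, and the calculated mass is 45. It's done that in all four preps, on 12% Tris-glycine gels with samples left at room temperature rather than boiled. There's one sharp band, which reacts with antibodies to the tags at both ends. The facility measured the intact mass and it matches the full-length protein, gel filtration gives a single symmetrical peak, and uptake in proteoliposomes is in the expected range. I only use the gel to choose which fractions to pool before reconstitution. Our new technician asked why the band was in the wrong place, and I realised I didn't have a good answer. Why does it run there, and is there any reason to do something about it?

Nothing is wrong, and you needn't change anything. Membrane transporters commonly run at about 70 to 85% of their calculated mass, and yours is at 80%.

For your technician, the explanation is this:

- A gel measures mobility against soluble marker proteins, which unfold fully and bind a fairly standard amount of SDS.
- Hydrophobic helices bind SDS differently, often taking up more, and can stay partly folded, especially without boiling. The extra charge and compact shape can both speed migration.

The intact mass and both terminal tags rule out truncation, and your gel filtration and uptake show that the protein is well behaved. Keep pooling as usual, and keep skipping the boiling, which often aggregates transporters. Just add "45 kDa, runs at about 36" to the protocol for the next person.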